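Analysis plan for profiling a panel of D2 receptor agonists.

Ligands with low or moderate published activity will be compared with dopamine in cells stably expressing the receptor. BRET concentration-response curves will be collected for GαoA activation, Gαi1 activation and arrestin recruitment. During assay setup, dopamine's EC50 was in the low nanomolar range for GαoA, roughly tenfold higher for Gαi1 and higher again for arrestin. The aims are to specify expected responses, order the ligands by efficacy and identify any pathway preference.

Dopamine's much greater potency at GαoA points to a large receptor reserve, which lets weak agonists saturate that sensor. We therefore predict GαoA maxima of 95-100% throughout the panel. Modestly raising published maxima would badly underestimate them.

Because evidence across laboratories is mixed, aripiprazole will test this expectation. If it matches dopamine, GαoA heights will be treated as uninformative about relative efficacy. Efficacy will be ordered by Gαi1 and arrestin maxima.

Curves will extend to about 10 µM, with free tops, one common read time and controlled GRK2. Each pathway will then be fitted globally:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

A denotes concentration, τ efficacy and KA the functional dissociation constant. Ligands will share the system maximum Em and slope n.

Dopamine's log(τ/KA) will be subtracted from each ligand's. Bias will require a significant difference between pathways in this quantity, examined separately for both G proteins. Full GαoA activation with little arrestin recruitment will not suffice, and undetectable responses will leave bias unquantified.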